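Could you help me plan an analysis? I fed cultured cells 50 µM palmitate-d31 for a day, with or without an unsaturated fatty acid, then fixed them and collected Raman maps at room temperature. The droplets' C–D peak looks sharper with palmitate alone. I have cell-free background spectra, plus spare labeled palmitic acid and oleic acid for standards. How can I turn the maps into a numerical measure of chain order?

Build your scale from two phospholipids, DPPC-d62 and unlabeled DOPC. Although droplets mostly contain neutral lipid, these mixtures span nearly the whole cellular range, and palmitate-loaded droplets resemble almost pure DPPC-d62. Your free acids are unlikely to match that sharp peak at any ratio. Oleic-rich blends are too fluid, while blends richer in palmitic acid appear to mix incompletely.

Prepare DOPC/DPPC-d62 ratios x from 0 to 8 in half steps in chloroform. Dry them on calcium fluoride and measure about ten positions each at room temperature. Check that positions agree and that the series resembles droplets from both treatments.

Crop to 2000–2300 cm⁻¹, remove the slope and normalize. Regress intensity on x at each wavenumber with piecewise cubic Hermite polynomials, using knots at 0, 2, 4, 6 and 8, to obtain y(x). Mask weak pixels and fit the rest by least squares to αy(x) + βb + γν + δ, where b is background, ν is wavenumber, and α, β ≥ 0.

Lower x means greater order, but does not measure composition. Flag droplets peaking below pure DPPC-d62 as out of range.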